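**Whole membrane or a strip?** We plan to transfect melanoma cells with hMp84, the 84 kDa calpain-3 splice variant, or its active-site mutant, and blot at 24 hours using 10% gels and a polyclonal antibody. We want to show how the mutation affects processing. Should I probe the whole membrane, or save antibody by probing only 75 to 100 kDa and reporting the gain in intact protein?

**Best answer:** The strip relies on one disabled activity being the main reason that the protein gets cut. But a protease that can no longer cut is still a substrate. It keeps its cleavage sites, and how much its neighbours use them can vary with the isoform and the cell.

Your hope of a large gain comes from muscle calpain-3, which rapidly cleaves itself. Your variant is probably also cut by melanoma cell proteases, so the strip would show little change, and you might conclude that the mutation had failed.

Probe the whole membrane. The mutation removes only self-cleavage, and in melanoma cells both forms of hMp84 give substantial 84 kDa bands and similar fragments, including a major one near 60 kDa. The mutant's fragments may be somewhat lighter, though the evidence is limited and qualitative. Run empty vector, wild type and mutant together, and divide each lane's fragment signal by its fragment plus full-length signal. An unchanged fraction points to other enzymes, and a partial drop suggests both routes. Check activity separately, ideally by substrate cleavage, because essentially only the wild type harms the cells, however alike the lanes look.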